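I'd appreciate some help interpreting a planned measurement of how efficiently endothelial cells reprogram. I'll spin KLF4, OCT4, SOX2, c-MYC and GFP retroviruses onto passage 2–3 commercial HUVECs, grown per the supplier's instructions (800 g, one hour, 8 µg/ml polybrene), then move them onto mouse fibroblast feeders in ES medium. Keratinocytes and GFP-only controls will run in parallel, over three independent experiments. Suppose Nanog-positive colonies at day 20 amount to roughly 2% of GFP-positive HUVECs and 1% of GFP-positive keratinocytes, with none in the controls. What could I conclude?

Let's start with what this method, developed on fibroblasts, needs: dividing cells that retroviruses can infect, and a starting population of known identity. Early-passage HUVECs divide well, and GFP reports infection.

Could leftover cord blood cells be making our colonies? We have one colony per fifty transduced cells. Even if contaminants made up 1% of those cells, half of them would have to reprogram to explain just a quarter of the yield. After two or three adherent passages in endothelial medium, blood progenitors should be much rarer than that, so we can dismiss this.

We should also consider that GFP marks one virus, whereas reprogramming uses four. Assuming independent infection, 80% versus 65% transduction would give roughly a twofold difference in four-factor delivery among GFP-positive cells. We will already have those percentages, so we can see whether delivery was comparable.

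We can conclude that HUVECs form Nanog-positive colonies efficiently, at about 2% of transduced cells by day 20, roughly twice the keratinocyte yield under this protocol. The empty controls show that the factors are required. Similar GFP percentages would support a difference between the cell preparations beyond delivery, while calling the colonies fully pluripotent would need established lines and differentiation tests.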